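A flat response to a stimulating drug might suggest that the P2Y1 receptor cannot recruit its partner, arrestin. In fact, when the receptor is heavily expressed, spontaneously active copies recruit arrestin before the drug arrives. Expressing less receptor uncovers the response.

Bacterial sensors built on the activator BjaR suffer similarly. Surplus activator switches on the reporter gene without any inducer, narrowing the contrast between off and on, and weaker translation widens it again. In each system, abundance squeezes together two states that the experimenter wants to distinguish.

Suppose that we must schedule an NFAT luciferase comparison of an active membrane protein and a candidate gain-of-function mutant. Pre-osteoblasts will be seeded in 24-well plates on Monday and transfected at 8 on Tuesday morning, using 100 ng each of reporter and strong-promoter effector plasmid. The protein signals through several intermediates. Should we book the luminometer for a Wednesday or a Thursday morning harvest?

Both bookings allow an already active protein to pile up, and enough of a weak activator can match a strong one. Wild type resembles the unstimulated receptor or uninduced sensor, supplying a reference so high that little room remains above it. Here the responses can merge by 24 hours, probably at a ceiling, so a mutant three times as active could be dismissed as ordinary.

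Book Tuesday at 5 in the afternoon. Because expression builds after transfection, timing offers a way to limit it, and about 9 hours is a supported starting point in these cells despite the indirect signalling. Include neutral-plasmid controls and wells for an immunoblot to check equal abundance. Move later if signals barely clear the control. Use Wednesday for an effector titration, in twofold steps from about 6 ng to the plateau, holding reporter and total DNA fixed.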